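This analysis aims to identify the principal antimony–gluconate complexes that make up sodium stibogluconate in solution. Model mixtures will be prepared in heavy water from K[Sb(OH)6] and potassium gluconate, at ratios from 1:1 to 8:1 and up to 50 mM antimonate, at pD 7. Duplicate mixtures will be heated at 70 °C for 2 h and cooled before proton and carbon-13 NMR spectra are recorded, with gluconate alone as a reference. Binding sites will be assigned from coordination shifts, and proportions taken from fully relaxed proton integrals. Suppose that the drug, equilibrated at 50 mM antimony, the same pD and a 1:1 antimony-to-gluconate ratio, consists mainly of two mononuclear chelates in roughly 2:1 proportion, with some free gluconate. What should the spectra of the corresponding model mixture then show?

I first wonder whether potassium makes this a different system from the sodium drug. At 50 mM, either cation pairs only weakly with the ligand, far too weakly to compete with antimony chelation. Sodium can precipitate free antimonate, so I would simply adjust pD with KOD or DCl.

Heavy water erases the hydroxyl signals, but could heating also deuterate carbon and distort the integrals? Exchange beside a carboxylate needs much harsher conditions than two hours at 70 °C and pD 7. Lactone formation and epimerization should likewise be negligible.

Then there is the heating itself. Antimony(V) substitutes slowly, so cooling might preserve the hot distribution. Similar chelates should differ little in enthalpy, however, so I expect only a modest shift, which a later spectrum would reveal. That slow exchange also keeps their signals separate.

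I therefore expect the 1:1 model to reproduce the drug, showing two main sets of bound-gluconate resonances in roughly 2:1 proportion, plus free gluconate matching the reference. The carbon spectrum should contain up to eighteen main lines, six per species, with the largest coordination shifts at or near the binding sites. Resolved, fully relaxed proton signals should give the 2:1 ratio, while uncomplexed antimonate remains invisible.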